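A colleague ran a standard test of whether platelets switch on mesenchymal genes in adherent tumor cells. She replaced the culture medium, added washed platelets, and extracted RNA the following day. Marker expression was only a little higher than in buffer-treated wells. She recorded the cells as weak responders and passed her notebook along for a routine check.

That label is premature, because calcium in the medium can dampen induction, probably through early platelet activation. She should repeat the experiment, adding EGTA immediately before the platelets at doses bracketing the medium's calcium concentration. For DMEM, that means 0 to 3.5 mM, with close spacing around 2 mM. Above 3 mM, induction may all but vanish, and media with less calcium need less EGTA. She should adopt the most effective dose that leaves buffer controls, TGF-β controls and adhesion unaffected. The benefit is not well established, so the comparison without EGTA is essential.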